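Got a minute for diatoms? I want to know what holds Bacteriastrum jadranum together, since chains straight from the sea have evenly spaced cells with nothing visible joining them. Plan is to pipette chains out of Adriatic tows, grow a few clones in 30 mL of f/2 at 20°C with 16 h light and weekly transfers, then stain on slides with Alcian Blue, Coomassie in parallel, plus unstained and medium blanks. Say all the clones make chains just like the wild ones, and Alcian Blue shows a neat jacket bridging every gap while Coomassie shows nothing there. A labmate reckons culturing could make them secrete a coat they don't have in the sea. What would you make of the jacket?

I'll start with what the wild chains already require. Diatoms sink at very roughly micrometres per second, so even small differences between unconnected cells would spoil gaps of tens of micrometres within minutes. Towing and pipetting would scatter them faster still. Something must already hold them together and apart in the sea, and a gel that is mostly water would be nearly invisible.

Could culturing add a coat anyway? Medium f/2 has roughly 100 µM silicate and 36 µM phosphate. At a rough few picomoles of silicon per cell, silicate would run out at tens of thousands of cells per millilitre. With about one doubling daily, a week gives roughly a hundredfold increase, so a heavy inoculum could get there, and starved diatoms do release extra polysaccharide. But I'd expect that to give variable slime and clumps. For your labmate to be right, every clone would have to build a new, orderly structure exactly where the wild connection must be, while leaving the spacing unchanged. Culture could plausibly alter its thickness, but inventing it is much less likely.

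I also wonder about the stain, since Alcian Blue can precipitate in seawater and shrink hydrated gels. Precipitate would appear in the medium blanks and wouldn't neatly bridge every gap. Shrinkage could distort the dimensions, but it needs material there to begin with.

I'd take the jacket as the real connecting structure, a matrix rich in acidic polysaccharide, with carboxyl or sulfate groups binding the dye, and very likely the same thing that holds wild chains together. The negative Coomassie result means little accessible protein, though a minor component could escape detection. Staining a few chains from a fresh tow would answer your labmate directly, and I'd expect to see the same jacket.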